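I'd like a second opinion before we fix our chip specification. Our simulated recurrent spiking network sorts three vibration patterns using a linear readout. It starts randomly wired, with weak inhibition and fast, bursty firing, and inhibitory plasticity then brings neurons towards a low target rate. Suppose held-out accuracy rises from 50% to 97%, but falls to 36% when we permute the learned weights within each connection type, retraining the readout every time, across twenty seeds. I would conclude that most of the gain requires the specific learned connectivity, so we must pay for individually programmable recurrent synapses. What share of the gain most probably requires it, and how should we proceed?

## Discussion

What does the drop to 36% tell me? Chance is about 33%, and the untrained network reached 50%. So permutation does more than remove the gain. It leaves a network worse than a random one. Retraining rules out a stale readout, and twenty seeds rule out bad luck.

What were the neurons doing during learning? Each was driving its neighbours and adjusting its own incoming inhibition to offset the excitation it received. The rule aims at a firing rate and knows nothing about your labels. It could improve accuracy simply by ending the bursts that swamp the input.

Doesn't permutation preserve that balance? It preserves the overall weight distribution, but not each neuron's total. Strongly driven cells lose the inhibition they need, while weakly driven cells get too much. The first group can then push its neighbours into bursting, or recruit inhibition that silences them. Either could give near chance accuracy even if no particular connection matters.

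Could the detailed weights still help? Yes, inhibition can become matched to stimulus-specific excitation. But random networks in a suitable firing regime often separate three patterns well, and you haven't yet tested one.

My best estimate is that only a small share of the 47 point gain requires specific connectivity, probably under a fifth and possibly none. I am fairly sure of the direction and less sure of the number. Hold the specification for one more simulation. Take the permuted networks, freeze their relative weights, and tune one inhibitory gain per neuron until the target rate returns. Then retrain the readout, using weights at the chip's precision. If accuracy comes back near 97%, as I expect, buy fixed random synapses with adjustable gain per neuron. Pay for individual programmability only if an important gap remains.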